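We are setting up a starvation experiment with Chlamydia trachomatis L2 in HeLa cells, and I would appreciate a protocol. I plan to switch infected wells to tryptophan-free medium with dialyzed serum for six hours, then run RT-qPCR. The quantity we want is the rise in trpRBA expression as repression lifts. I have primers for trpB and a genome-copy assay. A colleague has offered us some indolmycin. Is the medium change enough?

Yes, it is. Medium withdrawal can mislead when the question is whether RNA falls off downstream of tryptophan codons. It can induce trpRBA and even cause persistence without producing that polarity in ytgCR, so a negative there needs indolmycin or interferon-gamma and a polarity control. You are measuring derepression itself, which the medium change readily produces. Go ahead as planned.

1. Infect matched wells at the same multiplicity, allowing for both RNA and DNA harvests. Use at least three independent infections.
2. At one fixed time during replicative growth, rinse all wells to remove the old medium.
3. Give half the wells tryptophan-free medium with dialyzed serum. Give the others the identical mixture with tryptophan restored, so that serum and handling are matched.
4. Harvest both groups six hours later. Treat the RNA with DNase, reverse-transcribe it, and keep input amounts and dilutions consistent.
5. Check on a dilution series that your primers amplify with 95–105% efficiency. Run trpB with no-template and no-reverse-transcriptase controls, and run the genome assay on the matching DNA.
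6. For each sample, calculate ΔCt = Ct(trpB cDNA) − Ct(genomic DNA). This allows for differences in bacterial numbers.
7. Within each infection, subtract the fed ΔCt from the starved ΔCt to obtain ΔΔCt. Fold induction is 2^(−ΔΔCt). Calculate the mean and confidence interval on the Ct scale before converting.

Expect a large increase, roughly a hundredfold, although your timing and cells will affect it. If the response is weak, check the rinses, the serum and any DNA contamination of the RNA.

Report the result as trpRBA derepression, measured at trpB, after six hours of tryptophan withdrawal. You can leave the indolmycin with your colleague, because this conclusion requires no harsher treatment.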